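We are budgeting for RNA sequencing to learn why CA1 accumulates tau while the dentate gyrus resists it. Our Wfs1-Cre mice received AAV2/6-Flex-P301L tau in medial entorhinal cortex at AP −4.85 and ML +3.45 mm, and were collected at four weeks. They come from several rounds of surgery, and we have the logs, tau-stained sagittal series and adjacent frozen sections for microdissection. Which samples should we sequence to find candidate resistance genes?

The natural first move is to pool all the mice, labeling CA1 vulnerable and the dentate resistant. However, which region receives tau depends on injection depth, even in Wfs1-Cre animals. At your coordinates, DV −3.3 mm directs spread to CA1, whereas −3.7 mm directs it to the dentate and leaves CA1 more weakly labeled. A clear dentate may simply have received little tau.

Before dissecting, pull the logged depths and have each injection's center and ventral extent classified blind to hippocampal signal. Across sections about 0.9 to 3.2 mm lateral, count somata at least twice as bright for human tau as negative neurons in the same image. Convert to counts per area and take CA1 minus dentate, expecting positive values dorsally and possibly negative ones ventrally.

Sequence dorsal cases for CA1 responses and ventral cases for dentate responses, each against the same subfield from controls. Check CA1 for stray transgene RNA by in situ hybridization. The depth effect is only lightly tested, so confirm both routes with a Cre-dependent reporter before attributing anything to resistance.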